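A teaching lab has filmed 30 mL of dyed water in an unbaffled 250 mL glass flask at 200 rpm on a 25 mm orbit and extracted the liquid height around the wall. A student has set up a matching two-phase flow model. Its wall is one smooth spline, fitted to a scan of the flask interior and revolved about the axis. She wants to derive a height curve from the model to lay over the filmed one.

These curves arise because every point of the flask travels a circle of diameter d₀ at frequency n. The liquid therefore feels a rotating acceleration of (2πn)²d₀/2, here about 5.5 m/s², and climbs the outward wall. As this bulge circulates, water keeps crossing between the rounded base and the cone.

It follows that the height can depend on how those surfaces meet. A model that puts a cone on a quarter torus has a kink there, which can lower the crest and tail by up to about 15 mm. Her wall is a single smooth spline, so it has no such kink and she can use it as drawn.

She should apply the acceleration in her volume-of-fluid solver and run until the shape repeats. Liquid fraction goes from one in water to zero in air, so the 0.5 crossing marks the surface. She plots its height against angle from the centrifugal force, sampling 0.05 to 1 mm from the wall. Film gives a nearly constant height, so she moves inward until the bulk outline stabilises, then compares leading edge, crest and tail separately.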